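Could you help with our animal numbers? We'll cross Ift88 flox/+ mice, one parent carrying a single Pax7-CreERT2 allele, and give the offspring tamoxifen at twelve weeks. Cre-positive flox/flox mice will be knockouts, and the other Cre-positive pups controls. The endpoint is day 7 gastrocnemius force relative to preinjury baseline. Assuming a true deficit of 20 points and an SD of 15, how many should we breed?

Before counting, look at who is in your baseline, because some of them get a share of the intervention. A comparator that partly mimics the treatment eats into the difference on which power depends. A T cell assay can suffer similarly: its negative-control protein, given to dendritic cells at high doses, can itself stimulate a response, for reasons unknown.

Two thirds of your controls would be flox/+. If they showed half the knockout deficit, your 20 points would become about 13. You'd need 2.25 times as many mice per group, or risk missing the effect.

That half is only illustrative, but deleting one Ift88 allele really can reduce stem cell ciliation and muscle regeneration. Treat heterozygotes as partial knockouts, and use only Cre-positive +/+ controls, also given tamoxifen. For 80% power at 5% significance, you need about 16 × (15/20)², or nine per group. Each required genotype is one pup in eight, so breed about 72.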